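Why might a cultured sensory neuron fail to grow an axon? If it carries a fragment that displaces the scaffold protein AKAP9, perhaps it needed that scaffold. Over several days, however, the fragment also lowers survival, and dying neurons grow nothing. An absent response may mean that the treatment has eliminated the responders.

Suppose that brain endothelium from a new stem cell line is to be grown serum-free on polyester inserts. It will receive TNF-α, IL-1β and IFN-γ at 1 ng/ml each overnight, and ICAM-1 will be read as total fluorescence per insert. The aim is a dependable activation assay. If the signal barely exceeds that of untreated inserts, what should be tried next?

The dose has been imported from other cultures, and the readout assumes that the cells are still there. Damage builds with strength and time, so more stimulus can yield less signal. The cytokines may be acting like the fragment, with missing ICAM-1 in place of missing axons. A responsive line could be discarded as unresponsive.

This is only a suspicion for a new line on inserts, but it has a close precedent. Serum-free EECM-BMEC-like brain endothelium on nanomembrane chips is activated overnight by about 10 pg/ml of each cytokine, usually loses its barrier at 25, and loses cells at 50 to 100. The reason is unknown. The next step is therefore downward: try 0, 1, 10, 25, 50 and 100 pg/ml beside the original dose. Use clear inserts to inspect live coverage, and count nuclei with ICAM-1. If injury is responsible, lower doses should preserve nuclei and reveal activation. Choose one that does both.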